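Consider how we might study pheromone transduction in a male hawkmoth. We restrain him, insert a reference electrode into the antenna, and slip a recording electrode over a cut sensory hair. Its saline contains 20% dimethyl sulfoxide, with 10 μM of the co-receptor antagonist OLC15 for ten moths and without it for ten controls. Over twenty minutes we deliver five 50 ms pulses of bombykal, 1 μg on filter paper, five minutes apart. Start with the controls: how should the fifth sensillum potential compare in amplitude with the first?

Repeated stimulation could reduce the response through adaptation, but a 50 ms pulse at this dose followed by five minutes of rest should allow nearly full recovery. Cutting the hair can injure the dendrites, yet a clean tip recording in ordinary saline normally lasts far longer than twenty minutes. Neither should cause much decline.

The solvent is harder to dismiss. At 20%, DMSO is about 2.8 M, several times the osmotic concentration of sensillum lymph and enough to disturb membranes. The electrode is an effectively unlimited reservoir, and diffusion along a hair a few hundred micrometres long takes roughly minutes. Loss into the surrounding tissue will lower the concentration near the base, but the outer dendrites, where transduction happens, should see much of it. The route that delivers OLC15 also delivers the DMSO.

I would therefore expect the fifth control potential to be clearly smaller than the first, although the size of the fall needs measuring. A decline with OLC15 would not by itself show co-receptor block, and the vehicle could obscure a real drug effect. Reduce DMSO to about 0.1% if solubility permits, check stability against saline alone while monitoring the transepithelial potential, and compare fifth-to-first ratios between drug and matched vehicle.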